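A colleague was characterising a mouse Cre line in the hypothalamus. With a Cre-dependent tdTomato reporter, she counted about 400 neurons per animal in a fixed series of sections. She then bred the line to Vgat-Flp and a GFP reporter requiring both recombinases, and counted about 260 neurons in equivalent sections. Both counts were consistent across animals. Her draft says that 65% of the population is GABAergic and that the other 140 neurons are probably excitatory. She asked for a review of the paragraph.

Most people would also start by dividing 260 by 400. However, that assumes that all the green neurons belong to the population counted in red. These are different mice with different reporters, which may differ in recombination efficiency or leak. Any green cells outside the red population inflate the percentage and shrink the remainder, however consistent the counts. Comparable intersections in flies can add up to nearly twice their parent. That evidence is thin and supplies no correction for mice, so she should test her own line.

1. She should count the parent and the intersections for each major transmitter class in the region, matching age, sections and imaging. One intersection being smaller than the parent does not show that it lies inside it.
2. She should add the intersection counts. An excess beyond counting error means overlap, outside cells or both. A matching total is inconclusive, since missed cells can cancel extra ones.
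3. She should examine a GABAergic marker in the Vgat intersection for purity, and in the others for overlap. If mutually exclusive classes still outnumber the parent, outside labelling is likely. Multiplying 260 by its purity would not establish membership.
4. She should compare cell positions, projections and brightness between genotypes, and look for leak in mice lacking either recombinase.
5. Most importantly, she should perform in situ hybridisation for Vgat in the tdTomato mice. In each animal, the fraction is the number of cells positive for both tdTomato and Vgat divided by all tdTomato cells. Subtraction within those cells is valid too.

Until that measurement exists, both the 65% and the 140 should come out of the draft. She can report each count with its genotype, spread and sample size, and name each population after its drivers.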